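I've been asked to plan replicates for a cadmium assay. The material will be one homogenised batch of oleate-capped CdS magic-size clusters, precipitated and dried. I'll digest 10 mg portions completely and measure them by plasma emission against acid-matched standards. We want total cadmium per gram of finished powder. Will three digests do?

Acid strength could skew the emission, but the matched standards cover that.

I pause at the precipitation, because a workup can turn fragile material into something else. Here it can change some clusters into ordinary quantum dots, for reasons unknown, making a structural measurement report larger particles. To mislead me, though, it needs a measurement that distinguishes forms. Digestion dissolves clusters and dots alike, and my question concerns the powder as it stands.

I'll run three independent digests and a blank, adding more only if the scatter demands it. Oleate stays. Had the request been for structure, I would start with phenylacetate and control temperature from drying through storage and measurement, since even powders switch isomer. I would also check spectra around each wash, as not every laboratory sees dots form.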